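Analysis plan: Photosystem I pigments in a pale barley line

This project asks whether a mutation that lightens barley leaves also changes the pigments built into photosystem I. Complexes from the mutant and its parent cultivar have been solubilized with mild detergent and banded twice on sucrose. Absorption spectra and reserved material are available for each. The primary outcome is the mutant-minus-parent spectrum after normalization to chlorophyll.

Direct subtraction could mistake unevenly retained loose carotenoid for an inherited change at 350–520 nm, even after two bandings. We will therefore pass both reserves through an additional gentle sucrose gradient, remeasure equivalent bands, and compare the earlier and later difference spectra. Only features that preserve their shape and amplitude, and exceed variation among parent preparations, will be provisionally attributed to integral pigments. Declining carotenoid signals will trigger another round. Because this approach is not established for plants, we will monitor the red difference for signs of damage and report both stages.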